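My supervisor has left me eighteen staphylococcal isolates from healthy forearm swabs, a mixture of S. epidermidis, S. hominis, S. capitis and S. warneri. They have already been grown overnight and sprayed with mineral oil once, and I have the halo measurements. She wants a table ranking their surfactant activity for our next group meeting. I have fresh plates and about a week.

Before sorting anything, I need to ask whether these halos are comparable. Four species probably make different phenol-soluble modulins, and a halo only registers material that gets away from the colony. If an isolate's peptides dissolve poorly and stay put, it could have a modest halo and still yield the most active extract. More spraying would just reproduce that bias. I need a companion measurement that skips the trip across the agar.

Solubility is only a proposed explanation, and I do not know how often rankings change, so all eighteen will get both assays.

I will start three independent cultures per isolate and spot 5 µL of each on duplicate 1.5% tryptic soy agar plates. Both sets will have 20 hours at 37°C. I will mist one set, photograph it straight away, and measure from the colony margin to the outer edge of the halo.

Each unsprayed colony will go into 500 µL of sterile water for 10 seconds of vortexing. If colonies vary in size, I will equalize optical densities. I will then put 20 µL on flat Parafilm, photograph it at one minute, and measure the diameter. My controls will be water, 1% SDS and a nonproducer extract to reveal any effect of cells or medium. Relative spreading is (sample − water) / (SDS − water). Extracts that hit a ceiling will get twofold dilutions.

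Next I will rank each assay separately, allow ties within replicate error, and plot one against the other. If they agree, she gets one ranking. A small halo with a wide drop suggests retention at the colony, while the opposite suggests dispersed surfactant or a dilute extract. I will repeat those cases and leave their values unaveraged.

The table will have columns for recoverable activity and surface reach, with "inactive" reserved for double negatives. A footnote will explain that the scoring is unvalidated, that neither column measures peptide concentration, and that water may miss some very hydrophobic peptides.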